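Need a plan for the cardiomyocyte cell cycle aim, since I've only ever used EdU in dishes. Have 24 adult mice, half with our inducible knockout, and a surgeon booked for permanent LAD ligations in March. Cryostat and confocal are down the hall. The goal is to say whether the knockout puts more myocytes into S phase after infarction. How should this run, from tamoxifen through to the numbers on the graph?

I would label cumulatively into the third week after infarction and count EdU in positively identified myocyte nuclei.

1. Give both genotypes tamoxifen, typically 20 to 40 mg/kg intraperitoneally daily for five days. Use Cre-positive controls if possible, since MerCreMer activation itself can injure the heart.
2. Allow three to four weeks of washout and confirm deletion.
3. Allocate nine infarcts and three shams per genotype, balancing sexes. Expect about seven infarct survivors each, enough only for a large effect.
4. Inject EdU at 50 mg/kg intraperitoneally daily on days 3 to 19. Myocyte DNA synthesis tends to peak late, around days 12 to 15, but strain, sex or your knockout could shift that, so keep the window wide. Minipumps are better if you want continuous exposure.
5. On day 21, arrest hearts in KCl, fix overnight in 4% paraformaldehyde, sink in 30% sucrose and freeze. Include duodenum to confirm delivery.
6. Cut 10 µm sections at five levels. Click first, then stain for PCM1, troponin T, WGA and DAPI. Most labeled nuclei will be nonmyocytes, so verify candidates in z-stacks.
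7. Count blind, aiming for several thousand myocyte nuclei per zone, border and remote, since labeling will probably be below 1%. Score surviving myocytes within the infarct separately, as they can label more often.
8. Plot percent EdU-positive myocyte nuclei, one point per mouse, and compare counts using a binomial mixed model.

Report this as S phase entry, because adult myocytes often replicate DNA without dividing.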